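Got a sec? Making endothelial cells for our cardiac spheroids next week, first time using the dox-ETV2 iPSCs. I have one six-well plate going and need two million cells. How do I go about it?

One plate should be plenty, since a well at 70–80% confluence usually holds one to two million iPSCs. Keep one well as stock.

Dissociate with Accutase and seed three Matrigel-coated wells at 1.5 million cells each in iPSC medium with 10 µM Y-27632. Next day, start three days of 1 µg/mL dox in plain DMEM/F12, feeding daily. Insulin (present in Advanced DMEM/F12) and sparse seeding can lower purity. Expect some cell loss until replating.

This doesn't work everywhere, so compare backup wells seeded at 200,000: two days of 6 µM CHIR99021 in Advanced DMEM/F12 with GlutaMAX and ascorbate, then replace CHIR with dox and 50 ng/mL each of VEGF and FGF2 for two to three days.

Replate on fibronectin in EGM-2 with VEGF and 10 µM SB431542 for two days. Check CD31/CD144 by flow against a no-dox well, and bead-enrich if below about 85%. Allow eight days, and keep VEGF in your spheroid medium.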